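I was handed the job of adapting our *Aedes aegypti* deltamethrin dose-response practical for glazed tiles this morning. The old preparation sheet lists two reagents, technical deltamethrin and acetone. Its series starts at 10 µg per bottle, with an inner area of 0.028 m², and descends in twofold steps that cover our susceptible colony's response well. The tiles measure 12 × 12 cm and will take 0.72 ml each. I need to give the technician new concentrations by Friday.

My instinct is to preserve the dose per square metre. Is there any reason that would fail? It does fail for compounds that need the adjuvant MERO, such as clothianidin or flupyradifurone, which can be some 10–200 times weaker on tiles. For those I would have to settle the adjuvant level and find the range afresh. This sheet, however, lists just a pyrethroid and acetone, so I can simply scale the existing series.

The top dose is 0.010 mg ÷ 0.028 m², or 0.357 mg/m². A tile covers 0.0144 m² and therefore needs 5.14 µg. Delivering that in 0.72 ml takes 7.14 µg/ml. I will ask for that solution and the same twofold steps below it, plus acetone blanks.

I will keep drying, exposure and scoring times consistent. Because the equivalence is only approximate, I will put a set of bottles beside the tiles during our normal rehearsal with the colony. I expect broadly similar curves, which is all this practical requires. The technician can have the concentrations today.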